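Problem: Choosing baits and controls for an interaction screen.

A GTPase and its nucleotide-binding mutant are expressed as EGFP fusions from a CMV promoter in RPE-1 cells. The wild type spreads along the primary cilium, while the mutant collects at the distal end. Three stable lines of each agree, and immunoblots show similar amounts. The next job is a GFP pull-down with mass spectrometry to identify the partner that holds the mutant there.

Remedy: First rebuild both baits with an unrelated monomeric tag, such as mCherry, and see whether the mutant still collects distally. Leave the promoter, linker and tagged end unchanged.

Reason: There may be no anchoring partner to find. EGFP binds itself weakly, which could hold a fusion wherever it becomes crowded. If only the mutant reaches that local concentration, only the mutant gets stuck. Equal bands say nothing about concentration at the tip, and all your lines carry EGFP.

Check: Confirm that the red wild type is functional, then image all four constructs at similar expression. From mean intensities, calculate (tip − background)/(shaft − background). A value near one means no enrichment.

Next action: If the mutant exceeds the wild type under both tags by more than the lines vary, run the screen. If only EGFP gives the effect, postpone it, because you would probably be chasing an artifact. Red proteins can also mislocalize, so settle the disagreement with a small epitope tag. How often this artifact occurs is unknown.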